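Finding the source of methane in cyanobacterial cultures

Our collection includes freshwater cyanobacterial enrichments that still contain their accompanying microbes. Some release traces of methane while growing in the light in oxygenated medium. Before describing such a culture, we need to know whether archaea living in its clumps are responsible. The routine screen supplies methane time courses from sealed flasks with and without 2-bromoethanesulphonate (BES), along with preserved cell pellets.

1. Assay initial and final pellets for mcrA and methanogen 16S rRNA genes and transcripts, giving priority to untreated flasks. This evidence is essential because BES can multiply methane production in lit, oxygenated lake water without detectable methanogen activity. Cultures may respond similarly, so check each one.

2. Compare slopes with a two-sided test, reading untreated minus treated as eM − S. Here e is the fraction inhibited, M is methanogenic production, and S is extra net production caused by BES. The terms could cancel, so an unchanged rate cannot clear the archaea even when inhibition is verified.

3. Run both treatments in darkness and in sterile-filtered medium as well. These precautions check for light dependence and abiotic production.

4. Compare protochlorophyllide and chlorophyllide reductase transcripts, normalized to recA. An increase under BES warns that phototrophs are responding, although their link to the methane is only correlative.

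5. Base the description on step 1. Absent markers, with adequate detection limits, support a minor archaeal role. Expression plus a decline under BES supports an unquantified contribution. Without marker data, record only the net BES effect.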